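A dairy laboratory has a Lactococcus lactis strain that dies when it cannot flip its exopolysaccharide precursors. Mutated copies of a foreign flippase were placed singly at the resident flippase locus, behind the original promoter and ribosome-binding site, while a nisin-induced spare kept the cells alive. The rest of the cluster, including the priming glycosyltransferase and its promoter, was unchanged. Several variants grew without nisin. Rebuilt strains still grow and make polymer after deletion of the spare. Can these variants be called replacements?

A colony appears in such a selection when lipid-linked precursor is cleared fast enough to keep trapped intermediates tolerable. Write the precursor supply as S, the least flippase activity compatible with life as T(S), and a variant's activity as A. Growth then tells us only that A ≥ T(S during selection).

The claim we want is A ≥ T(S at native expression). If an inducible promoter drives the priming enzyme, the first threshold may be lower, and weak variants can fall between the two. Nearly normal polymer output with the resident flippase would measure neither threshold. Every hit would then need retesting with native pathway entry.

Here, however, the priming enzyme kept its own promoter, and each variant had the resident flippase's position, dosage and expression signals. Nisin controlled only the spare. The two supplies are therefore the same, and the observed inequality is already the desired one.

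Rebuilding ties rescue to the alleles, and deleting the spare excludes leakage. Report the variants as replacements that support growth, together with their polymer yields. No further background is needed.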